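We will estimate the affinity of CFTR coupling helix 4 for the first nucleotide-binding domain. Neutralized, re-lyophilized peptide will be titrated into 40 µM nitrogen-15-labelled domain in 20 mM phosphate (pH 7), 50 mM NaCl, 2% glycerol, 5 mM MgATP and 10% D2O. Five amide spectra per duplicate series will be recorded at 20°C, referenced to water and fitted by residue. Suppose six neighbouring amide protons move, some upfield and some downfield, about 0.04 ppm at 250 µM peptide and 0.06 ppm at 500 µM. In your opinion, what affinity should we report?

Let's start with what a shift titration assumes: fast exchange, a ligand that stays dissolved at its nominal concentration, and a solution that otherwise stays the same. Small, steadily moving peaks fit fast exchange. Doubling the peptide increases the shift only 1.5-fold, so we have curvature. A simple hyperbola through these points gives a dissociation constant of 500 µM and a limiting shift of 0.12 ppm. Allowing for the roughly 13 and 20 µM of peptide bound lowers that to about 460 µM.

Could we be following a change in the solution? Synthetic peptides often carry acid, but ours is neutralized and goes into phosphate near its best buffering range. Water referencing is sensitive to temperature, but a referencing error would move every peak the same way. Six neighbours moving in both directions look much more like local binding.

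The method also works best with freely soluble ligands, whereas we have cut a helix out of a membrane protein, and aggregation could imitate saturation. To turn a straight line into our curve, we would have to lose a quarter of the peptide at the top point. That is possible, but nothing described points to it, and we can check in the same samples that the sample stays clear and the peptide's proton signals grow in proportion to the amount added.

Finally, we reach only about half saturation, so the plateau is extrapolated. Errors of 0.002 ppm in opposite directions at these two points would move the estimate between roughly 0.3 and 0.8 mM. That limits precision without changing the picture of weak binding.

We should report an apparent dissociation constant of about 0.5 mM, good to roughly a factor of two, ideally from a shared fit of all six residues that includes ligand depletion. It describes the free peptide under these conditions, since the helix is tethered in intact CFTR.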